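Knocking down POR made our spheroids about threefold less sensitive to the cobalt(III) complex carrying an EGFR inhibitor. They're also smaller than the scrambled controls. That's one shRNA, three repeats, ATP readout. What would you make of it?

It fits POR reducing cobalt(III) to release the inhibitor, but smaller spheroids are less hypoxic, which could explain the whole shift. I'd check these in order:

1. Rule out size by adjusting seeding to match diameters at dosing, then compare pimonidazole staining. Resistance that persists in monolayers at 0.1% oxygen argues for a direct role.
2. Dose the free EGFR inhibitor alongside, which is the quickest discriminator. A similar shift suggests altered growth or EGFR dependence rather than activation.
3. Exclude off-target effects with a second shRNA or resistant POR rescue, confirming knockdown by blot.

Normalise each line to its own vehicle and confirm by regrowth, since larger spheroids can lyse incompletely in ATP assays. If the effect holds, measure inhibitor release by LC-MS.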